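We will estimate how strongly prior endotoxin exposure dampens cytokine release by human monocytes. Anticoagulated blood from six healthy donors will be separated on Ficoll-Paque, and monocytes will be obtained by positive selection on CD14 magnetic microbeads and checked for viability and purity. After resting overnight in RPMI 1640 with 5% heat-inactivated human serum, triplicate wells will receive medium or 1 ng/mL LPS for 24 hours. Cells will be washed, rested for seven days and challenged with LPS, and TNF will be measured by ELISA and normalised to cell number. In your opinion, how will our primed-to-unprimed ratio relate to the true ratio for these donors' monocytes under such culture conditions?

Your ratio should be a good estimate of the true ratio under these conditions, with uncertainty coming mainly from variation among the six donors.

The step most worth considering is positive selection, because CD14 helps deliver LPS to TLR4. To distort the ratio, the beads would have to block the priming dose substantially or make the cells tolerant beforehand. Neither is likely. Bead-selected monocytes remain readily responsive to LPS, the overnight rest allows recovery from handling, and serum supplies both LPS-binding protein and soluble CD14. Both arms also come from the same preparation, so any general change in TNF output largely cancels.

Washing and seven days of rest separate the brief TNF burst at priming from the challenge response, while normalising to cell number accounts for unequal survival. The cells will become macrophage-like during that week, which is part of the culture conditions you are asking about.

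Average the triplicates, calculate one ratio per donor, and report the geometric mean with its confidence interval. A ratio of 0.4, for example, would mean about 60% less TNF per cell after priming.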